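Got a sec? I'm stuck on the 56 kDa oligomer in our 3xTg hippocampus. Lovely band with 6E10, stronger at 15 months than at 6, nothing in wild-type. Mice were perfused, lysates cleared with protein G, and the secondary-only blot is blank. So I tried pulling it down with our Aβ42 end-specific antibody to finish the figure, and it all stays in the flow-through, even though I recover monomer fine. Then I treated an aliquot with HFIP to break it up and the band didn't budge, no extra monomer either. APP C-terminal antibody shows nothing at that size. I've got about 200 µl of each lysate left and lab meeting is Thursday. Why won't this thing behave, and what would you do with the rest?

My best bet is that it isn't an Aβ oligomer, and I'd check tau first. 3xTg mice also express human tau, and tau transgenics without human APP can give a 6E10 band near 55 kDa. Cross-reaction with tau is unproven, but would fit all your results. The other candidate is an APP fragment lacking the C-terminus, perhaps cleaved sAPPα. Your controls argue well against IgG, but wild-type lacks both transgenes, and accumulation with age fits either. A covalently crosslinked assembly with a hidden C-terminus, or one made of Aβ40, is less likely.

Before Thursday, run about 20 µl each of 15-month and wild-type lysate in replicate lanes and probe with 6E10, total human tau, an APP N-terminal antibody such as 22C11, and an sAPPα end-specific antibody if available. A matching APP band points to a fragment, though a negative 22C11 blot won't exclude one. If you can, include age-matched tau-only hippocampus (rTg4510 or JNPL3 share your P301L mutation), also on a secondary-only strip. A band there can't be human Aβ, and a blank only counts if that lane has at least as much tau as yours.

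Tau runs near there anyway, so the stronger test is to immunodeplete it from about 25 µl and see whether the 6E10 band disappears compared with mock depletion. If it stays, immunoprecipitate 50 to 75 µl with 6E10, then blot with a rabbit antibody against the APP ectodomain just upstream of Aβ. Crosslink the antibodies to the beads and include antibody-only lanes, because heavy chain runs almost on top of your band.

Freeze the remainder in aliquots for mass spectrometry, looking for tau or APP peptides outside Aβ. At lab meeting, call it a 56 kDa 6E10-reactive species and show the pulldown and HFIP results as informative findings.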